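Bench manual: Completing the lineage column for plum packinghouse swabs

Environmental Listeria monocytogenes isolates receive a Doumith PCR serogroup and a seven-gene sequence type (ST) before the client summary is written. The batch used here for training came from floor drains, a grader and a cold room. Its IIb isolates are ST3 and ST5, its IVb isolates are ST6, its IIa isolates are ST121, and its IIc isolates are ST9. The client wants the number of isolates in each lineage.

A hasty reading of serogroups can count lineage III as lineage I when an isolate has an unfamiliar genotype, because some lineage III strains carry the IIb marker ORF2819. In this batch, however, every isolate belongs to an established ST of known lineage. The usual reading is right, and no tree is needed.

1. Confirm that the PCR controls passed and that each ST rests on seven exact allele matches. This is the routine check that the typing records are complete.

2. Look up each ST in the MLST database. ST3, ST5 and ST6 belong to lineage I, while ST9 and ST121 belong to lineage II. Phylogenetic placement is needed for profiles that differ from every known ST at two or more loci, and this batch has none.

3. Enter the IIb and IVb isolates as lineage I. Their STs agree with the PCR. Although lineage III can be common in fruit packinghouses, the sampling site does not change the ancestry of a known ST.

4. Enter the IIa and IIc isolates as lineage II. Here too, both kinds of typing give the same answer, so there is no conflict to resolve.

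5. Keep serogroup, ST and lineage in separate columns, so that a reviewer can see what supports each assignment. Label the PCR result as a serogroup, because each pattern covers more than one serotype.

6. Count the isolates in each lineage and state whether repeat isolates from a single swab were removed. Several colonies of one strain would otherwise look like several independent findings.

7. Issue the summary with the sentence "Lineages were assigned from established sequence types and agree with PCR serogroups." Do not mark the results as provisional or hold them for genome sequencing, since the existing data already answer the client's question.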